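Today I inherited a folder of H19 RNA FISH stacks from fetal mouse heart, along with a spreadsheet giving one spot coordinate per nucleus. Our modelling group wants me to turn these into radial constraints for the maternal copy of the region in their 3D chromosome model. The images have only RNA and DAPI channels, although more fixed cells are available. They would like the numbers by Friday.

The model needs DNA coordinates, and what I have are RNA coordinates. H19 RNA can form a single neat focus away from both alleles, sometimes by micrometres, so I could end up pinning the chromosome to the wrong place. That evidence comes from just one tissue, and I need to check heart myself. I cannot subtract an offset, because no radial direction has been established.

I will hybridize the spare cells, undenatured, with a biotinylated probe and develop with tyramide, keeping an RNase control. Then I will permeabilize, denature, and add a locus probe in another colour. For nuclei with two DNA signals, I will calculate d = √(Δx² + Δy² + Δz²) from the focus to the closer one. My cutoff will follow our resolution, probably near 1 µm.

If foci consistently pass, the modellers get the tagged DNA coordinates. If many fail, I will validate nascent Igf2 RNA as a paternal tag and treat the other locus as presumably maternal, provided imprinting is independently established here. On Friday I will tell them that allele position is still undetermined.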